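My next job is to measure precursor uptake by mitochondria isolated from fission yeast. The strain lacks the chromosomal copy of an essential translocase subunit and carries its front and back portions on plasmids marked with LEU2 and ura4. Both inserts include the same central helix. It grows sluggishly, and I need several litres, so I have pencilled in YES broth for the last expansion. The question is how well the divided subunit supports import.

That broth has to go. Needing both portions does not guarantee keeping both plasmids, because the repeated helix DNA could recombine into a whole gene. A single unselected night may let such cells spread and flatter my import rates. I will use minimal medium without leucine or uracil from stock plate to harvest, adding flasks for yield. I am extrapolating from limited budding yeast evidence, so each mitochondrial batch gets an immunoblot detecting both portions, next to a full-length control. A batch with intact subunit gets discarded.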